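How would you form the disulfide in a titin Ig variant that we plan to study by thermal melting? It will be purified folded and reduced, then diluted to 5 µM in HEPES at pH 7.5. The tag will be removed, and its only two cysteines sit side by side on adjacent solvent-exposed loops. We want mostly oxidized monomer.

Crosslinked dimers would be many people's first concern, but at 5 µM neighbouring cysteines should find each other first.

With any folded object, I ask whether material lies between reagent and target, because that can stall an otherwise easy reaction. An insecticide can seem inactive on waxy insects without surfactant, probably for want of uptake. Likewise, pairs buried in titin domains mostly resist peroxide unless copper is added, probably because the fold screens them.

Your pair is on the outside, however, where ordinary peroxide oxidation works well. Remove any reductant, add dilute hydrogen peroxide alone, and follow the loss of free thiols in desalted samples. When they are gone, collect the monomer by size exclusion and run your melts in reductant-free buffer.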